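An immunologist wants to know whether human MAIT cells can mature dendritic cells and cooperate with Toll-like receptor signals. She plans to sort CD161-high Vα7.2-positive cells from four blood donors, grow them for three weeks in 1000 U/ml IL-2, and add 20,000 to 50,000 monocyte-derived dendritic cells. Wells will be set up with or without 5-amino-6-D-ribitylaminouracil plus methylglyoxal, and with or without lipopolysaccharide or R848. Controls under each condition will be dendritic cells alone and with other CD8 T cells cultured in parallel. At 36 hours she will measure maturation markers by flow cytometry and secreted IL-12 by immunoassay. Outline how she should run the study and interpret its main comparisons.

I first wonder what three weeks in IL-2 does besides expanding the cells. It could heighten cytokine output and killing, but to mislead her it would have to create the helper function outright. Blood MAIT cells are already effector-memory cells capable of making CD40L, TNF and interferon-γ, so I expect altered magnitude instead. The parallel CD8 cells and antigen-free wells reveal nonspecific activation, while washing removes carried-over IL-2. The sorting antibodies should be long gone.

The antigen precursor oxidises readily, which could give a false negative, but frozen aliquots freshly mixed with methylglyoxal make that unlikely.

I would run the study as planned, using washed MAIT cells, preferably autologous dendritic cells and submaximal TLR doses. I would measure CD80, CD83 and CD86 on live, single, CD3-negative dendritic cells and assay IL-12p70 specifically. Maturation requiring both MAIT cells and antigen, absent with control CD8 cells, shows antigen-dependent help, and anti-MR1 can confirm the route. IL-12 exceeding the summed background-subtracted responses to MAIT cells plus antigen and to the TLR agonist alone indicates cooperation. I expect both, with cooperation clearer in IL-12 because surface markers saturate. Freshly sorted cells would usefully establish the response's strength directly from blood.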